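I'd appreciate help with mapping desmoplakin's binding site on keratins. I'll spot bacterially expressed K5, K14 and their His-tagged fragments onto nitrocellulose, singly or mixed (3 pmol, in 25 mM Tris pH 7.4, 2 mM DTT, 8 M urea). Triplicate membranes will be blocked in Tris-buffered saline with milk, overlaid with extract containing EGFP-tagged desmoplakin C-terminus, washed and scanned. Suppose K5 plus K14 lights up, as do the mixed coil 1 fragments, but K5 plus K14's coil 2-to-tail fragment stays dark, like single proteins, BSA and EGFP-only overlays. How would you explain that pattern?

I first ask what a mixed spot has that a single spot lacks. It could hold twice the protein, if 3 pmol means each partner. But doubling should hardly turn darkness into a strong signal, and K5 plus the coil 2 fragment has the same molar load yet stays dark. The larger difference is that type I and type II keratins pair into coiled coils as the urea washes away.

Would retention and refolding cancel between constructs? Not necessarily, and BSA and EGFP can't tell me. The coil 2 fragment might stick or pair poorly, although keratin fragments this large generally hold well on nitrocellulose, which anti-His staining could confirm. Poor pairing could hide an additional site, but it couldn't create the coil 1 positive. I also notice that the dark mixture contains K5's coil 1 without its K14 counterpart, so darkness is just what I'd expect if that region must be paired.

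I read the pattern as desmoplakin recognizing a site formed by K5 and K14 coil 1 together, in a heterodimer or a higher assembly. Paired coil 1 is sufficient in this assay, while neither chain suffices alone. Coil 2 and the tail show no detectable binding, though they could still contribute in intact filaments.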